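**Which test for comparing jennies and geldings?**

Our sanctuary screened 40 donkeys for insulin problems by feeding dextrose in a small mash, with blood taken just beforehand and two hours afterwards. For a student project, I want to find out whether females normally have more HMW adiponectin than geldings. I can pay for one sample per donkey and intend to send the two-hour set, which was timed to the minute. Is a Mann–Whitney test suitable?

**Best answer**

Send the tubes taken before the mash, provided the donkeys had been off forage and concentrates for at least three hours. Mann–Whitney is a reasonable choice for those values.

In horses and ponies, a dextrose feed drives HMW adiponectin up by around 20–50% over two hours, although total adiponectin looks stable. Precise timing won't cancel this out, because mares tend to rise more than geldings. You could find a sex difference that exists only after sugar and mistake it for their normal state. Lighter animals also tend to rise more, and some don't rise at all, which rules out a single correction factor.

I can't say that donkeys behave identically, as the evidence comes from their relatives, but switching boxes costs you nothing. Do confirm that the assay is validated for donkey plasma.

Should extra money turn up, run both tubes from animals of each sex. Take each donkey's later value minus its earlier one, use a Wilcoxon signed-rank test on those differences, and see how their size compares with your gap between the sexes.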